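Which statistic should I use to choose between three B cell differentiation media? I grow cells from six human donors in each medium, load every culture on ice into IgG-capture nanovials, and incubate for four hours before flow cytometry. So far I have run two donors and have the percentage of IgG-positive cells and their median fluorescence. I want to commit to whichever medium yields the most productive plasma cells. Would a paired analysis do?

**Best answer:** Pairing by donor is right, but fix the measurement first, because both of your numbers may be biased.

Cells keep releasing a little IgG during cold loading, and it binds irreversibly for practical purposes to any nanovial in the tube. A culture with more secretors can thus gain more false positives, so the error varies with the medium. Four hours of capture can also push good and excellent cells to the same ceiling. No statistical test undoes either effect.

Repeat those two donors, and run the others, as follows:

1. Pass each culture over a density gradient, wash, and cool 250,000 cells in 50 µL.
2. **Spike in soluble anti-IgG before any contact with nanovials**, using 1.4 µg in 5 µL to reach about 25 µg/mL. It mops up the stray IgG. Pick an unconjugated product that streptavidin cannot retain.
3. Skip washing and mix straight into 350,000 packed nanovials for 30 seconds on ice. Follow with 1 mL of cold biotin-free medium and one motionless hour on ice.
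4. **Wash the blocker out while everything is cold**, using two 1 mL rinses on a 20 µm strainer. Otherwise it will intercept your signal too.
5. Back-flush the inverted strainer with 2 mL into a buffer-precoated tube, and centrifuge for five minutes at 300 × g and 4 °C.
6. **Allow just 30 minutes of secretion** in warm blocker-free medium at 37 °C and 10 rpm.
7. Stain on ice, adding surface IgM and IgA to identify negatives. Check these and empty nanovials against unexposed ones. A cutoff at the negatives' 90th percentile works, but it lets 10% of them through.

How much blocking helps is not well established, so run one culture both ways and look for lower negatives with an intact bright population. Then compare positive fractions and median intensities across media within each donor.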